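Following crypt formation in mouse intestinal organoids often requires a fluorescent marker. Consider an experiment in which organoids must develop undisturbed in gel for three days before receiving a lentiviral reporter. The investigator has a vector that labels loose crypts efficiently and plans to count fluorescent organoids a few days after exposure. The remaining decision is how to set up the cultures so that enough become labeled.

Most people would add vector over Matrigel domes, which labels almost nothing, and then conclude that any gel containing Matrigel will fail. However, blending cold Matrigel 1:1 with packed 0.5 wt% alginate microgels largely removes the barrier, despite conventional alginate's small pores. Seed near the surface of this blend, set it at 37 °C for 5–10 minutes, and add vector to the medium on day three. Positive fractions approaching 90% are realistic for breast cancer organoids. Intestinal delivery remains unconfirmed, so first compare the blend with pure Matrigel and suspension transduction.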